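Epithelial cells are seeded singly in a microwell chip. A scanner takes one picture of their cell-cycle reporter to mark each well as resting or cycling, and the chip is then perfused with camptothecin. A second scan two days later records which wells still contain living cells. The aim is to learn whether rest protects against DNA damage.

Damage sends a fraction f of cycling cells into quiescence, so their survival averages f × S(converted) + (1 − f) × S(still cycling). If converters match resting cells, subtraction leaves just (1 − f) of the true gap. At f = 0.9, forty points become four.

Two scans cannot separate these terms. Record CDK2 activity throughout perfusion, and estimate survival separately for already resting, converted and continuously cycling lineages. Recheck from a fixed later time, because converting requires surviving. Then test whether p21 knockouts, lacking spontaneous quiescence, lose more survival relative to vehicle than wild-type cells do.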